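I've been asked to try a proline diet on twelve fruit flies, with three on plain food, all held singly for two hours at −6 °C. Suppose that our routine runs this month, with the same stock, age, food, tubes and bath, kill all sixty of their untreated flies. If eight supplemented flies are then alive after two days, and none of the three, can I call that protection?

With so few controls I'm leaning on an assumption, that flies don't survive this unaided. If an analysis leaves out something real, another quantity grows to hold it. Animal-tracking models with no category for broad searching, for instance, count part of it as travel. My version would be counting naturally tolerant flies as saved by proline.

For that to mislead me, untreated survival would have to be appreciable, as it can be when "lethal" rests on one animal in someone else's lab. I'd have sixty recent deaths in this very setup. The one-sided 95% upper limit is 1 − 0.05^(1/60), about 5%. Even at that limit I'd expect fewer than one survivor in twelve, and eight would be far beyond chance.

The small control group stands. I'd give the concurrent and routine counts, and conclude that the diet improves survival of this exposure.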